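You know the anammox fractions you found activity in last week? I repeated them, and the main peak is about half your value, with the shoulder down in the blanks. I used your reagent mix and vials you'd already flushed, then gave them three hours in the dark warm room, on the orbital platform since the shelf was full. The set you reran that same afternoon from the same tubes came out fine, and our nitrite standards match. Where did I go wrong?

My best bet is the orbital platform, assuming the successful set stood still. Shaking can lower nitrite-reducing activity in anammox preparations, even though you might expect it to help clear inhibitory NO. That could shrink a strong peak and bury a weak shoulder. The good rerun from the same tubes largely clears the fractions, and the matching standards clear the nitrite calibration.

Why shaking hurts is uncertain. It may carry trace oxygen from the headspace into the liquid, where it consumes reductant and can inhibit the enzymes. It may also denature protein at the liquid surface, especially in dilute fractions, so think back to whether there was any froth. The other candidate is air getting in regardless of shaking, either while the flushed vials waited or during your additions. A punctured septum, a syringe bubble or some aerated buffer can be enough. It is also worth checking the temperature of a water vial on the platform, since some motors run warm.

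To settle it, load the main peak fraction into freshly flushed vials and put three on the shelf and three on the platform for the same three hours, with no-enzyme blanks in both places. Add a shaken pair with 0.5 mg/mL BSA, and take a time-zero sample from everything. Separate vials of barely reduced resazurin, injected the same way, will turn pink if oxygen gets in.

If only the shaken vials are low, you have your answer, with pink indicator pointing to oxygen and rescue by BSA to surface damage. If both sets are fine, suspect the wait after flushing. If both are low, use new stoppers and a fine needle, rinse the syringe with anoxic buffer, and flush the headspace again after loading, before starting with nitrite. Should that fail, set up in an anaerobic chamber.

For the real repeat, keep the vials still, in a covered box elsewhere in the warm room if the shelf is full. A shallow reaction under a large headspace should lose NO well enough by diffusion. Rerun the whole set, because the loss may differ between fractions and no correction factor will recover the shoulder.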